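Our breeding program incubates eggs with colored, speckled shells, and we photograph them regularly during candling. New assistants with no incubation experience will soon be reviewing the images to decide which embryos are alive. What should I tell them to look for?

Have them examine the bright air space at the blunt end. A sharp, smooth border suggests life, while a blurred one suggests death or infertility. Tell them that missing vessels do not indicate death, because such shells can hide both vessels and blood rings.

Young living eggs can look blurred too, so use pictures of eggs that hatched to learn when the border sharpens. Evidence for this cue is limited, so test your assistants blind on known eggs, and get an experienced person's candling before discarding any.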